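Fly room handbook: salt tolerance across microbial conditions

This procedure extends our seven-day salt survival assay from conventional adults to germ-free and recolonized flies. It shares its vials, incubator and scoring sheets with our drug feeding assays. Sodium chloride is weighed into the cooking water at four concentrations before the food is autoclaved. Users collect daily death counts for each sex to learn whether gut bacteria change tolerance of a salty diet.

1. Keep the existing recipe, because the salt is delivered in water. Reformulation matters for DMSO assays, where 2.5% can kill germ-free flies despite being tolerated by conventional ones, and 0.25% is a starting level to verify. This food contains no DMSO.

2. Include food without added salt for each microbial condition, because baseline survival can differ. No extra solvent control is needed.

3. Measure salt's effect against each condition's own baseline, then compare those effects, since their difference shows whether bacteria change tolerance.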